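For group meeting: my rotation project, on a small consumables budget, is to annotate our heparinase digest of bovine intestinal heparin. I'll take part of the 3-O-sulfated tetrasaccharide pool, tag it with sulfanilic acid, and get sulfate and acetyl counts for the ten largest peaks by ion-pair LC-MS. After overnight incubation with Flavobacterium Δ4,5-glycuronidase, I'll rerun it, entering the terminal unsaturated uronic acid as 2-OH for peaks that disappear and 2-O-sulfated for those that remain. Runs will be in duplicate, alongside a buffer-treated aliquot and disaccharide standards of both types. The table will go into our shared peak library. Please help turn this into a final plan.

Our assignment rests on the glycuronidase removing an unsaturated uronic acid unless it carries a 2-O-sulfate. That rule is dependable for ordinary disaccharides, but we are applying it to longer, 3-O-sulfated chains with an artificial tag. To read survival as 2-O-sulfation, we need every 2-OH member of that pool to be digestible. Neighboring sulfates, chain length or the tag might slow some enough to survive the night. We don't know that they will, but our disaccharide standards could behave perfectly either way, and duplicates would repeat the mistake. In a shared library, other people would then inherit it as fact.

Disappearance is safer. The buffer-treated aliquot covers degradation and handling losses, while a contaminating 2-O-sulfatase should reveal itself by making the sulfated standard vanish. Dead enzyme would be obvious from the other standard. True cleavage also leaves a tagged trisaccharide 158 Da lighter, visible in the MS data we are already collecting even though its 232 nm signal from the double bond is gone.

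Could composition settle the survivors? It usually won't, since the same sulfate count fits several arrangements. Sulfate loss in the source is a lesser worry, because ion pairing limits it and the fragments coelute with their parent. Treatment with 2-O-sulfatase followed by glycuronidase, or NMR of isolated peaks, could give positive evidence, but either stretches a rotation budget, and the table is useful without them.

So we'll run the tagging, digestion and duplicate LC-MS as proposed, and change only how we enter the results. All ten peaks get their sulfate and acetyl counts. A peak is entered as 2-OH when it disappears and the matching trisaccharide appears. Anything that remains, wholly or partly, goes in as "glycuronidase-resistant under these conditions, 2-O status unassigned," with the fraction remaining.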